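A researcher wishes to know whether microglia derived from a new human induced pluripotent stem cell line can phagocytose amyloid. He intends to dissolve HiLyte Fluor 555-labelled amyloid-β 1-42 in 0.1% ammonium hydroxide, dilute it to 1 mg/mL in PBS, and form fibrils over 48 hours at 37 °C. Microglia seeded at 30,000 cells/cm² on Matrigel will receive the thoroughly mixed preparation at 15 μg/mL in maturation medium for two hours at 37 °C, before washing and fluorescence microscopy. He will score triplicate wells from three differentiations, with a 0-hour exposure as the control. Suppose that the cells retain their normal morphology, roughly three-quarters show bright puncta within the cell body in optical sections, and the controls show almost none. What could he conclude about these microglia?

Amyloid-β 1-42 readily forms fibrils over 48 hours at this concentration and temperature, and two hours is ample for competent microglia to engulf them. Ingested material collects in phagosomes and lysosomes, where the label appears as bright puncta. The nearly blank 0-hour controls show that these puncta are not autofluorescence or material left by momentary contact.

Fibrils are sticky, and this dye fluoresces outside cells as well as inside, so could the signal simply be amyloid on the surface? Adherent fibrils would appear as a rim or as clumps at the cell boundary. Here, optical sections place the puncta within the cell body, so surface binding does not account for them. Normal morphology argues against entry into damaged cells, and the use of three differentiations guards against one unusual batch.

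He can conclude that microglia from the new line are able to phagocytose fibrillar amyloid-β, with roughly three-quarters of the cells internalising it within two hours under these conditions.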